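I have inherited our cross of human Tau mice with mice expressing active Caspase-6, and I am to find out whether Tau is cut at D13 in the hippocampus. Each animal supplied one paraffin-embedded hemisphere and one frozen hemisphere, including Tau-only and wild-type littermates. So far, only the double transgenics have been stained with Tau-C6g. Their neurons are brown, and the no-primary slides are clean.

I cannot call that cleavage. Tau-C6g can stain paraffin sections of wild-type brain, which lacks its epitope, and omitting the primary cannot reveal what the primary binds. I need a denaturing western blot with a known cleaved standard.

I will digest 200 ng of recombinant human Tau with 330 ng of active Caspase-6 at 37°C for one and four hours, keeping some undigested. For a brain control, I will heat human Tau lysate at 95°C for five minutes, spin it, acetone-precipitate the supernatant and digest 100 µg in caspase buffer.

These go beside 20 µg of RIPA lysate from each genotype. I will probe overnight at 4°C with Tau-C6g diluted to detect only digested Tau, then use a light-chain-specific secondary. On parallel blots, the digests should lose Tau12 signal but retain total Tau.

A Tau-sized band counts if wild-type brain and undigested Tau lack it. Blaming Caspase-6 also requires an increase over Tau-only mice. I will record a missing band as inconclusive, because this antibody can miss cleaved brain Tau and its sensitivity in vivo is unproven.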